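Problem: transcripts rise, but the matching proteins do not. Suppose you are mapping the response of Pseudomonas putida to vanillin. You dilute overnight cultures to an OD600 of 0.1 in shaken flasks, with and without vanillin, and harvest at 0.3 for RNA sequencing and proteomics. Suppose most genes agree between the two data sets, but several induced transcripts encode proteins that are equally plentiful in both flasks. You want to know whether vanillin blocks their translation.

Check how far the cultures grew. The number of doublings is log2(harvest OD/starting OD), here about 1.6, so a third of the harvested biomass came from the inoculum. Bacterial mRNA is replaced within minutes, but most proteins persist until growth dilutes them.

Could the control have brought these proteins with it? That is the best first guess, and one to check in aerobic Pseudomonas. Anaerobic, ethanol-producing E. coli shows a similar early mismatch with aromatic inhibitors, in genes that untreated cells express more strongly than treated cells during stationary phase.

1. Repeat the experiment, freezing a pellet from each inoculum.
2. Add a harvest after more than fivefold growth, here above an OD of 0.5, and note the growth phase.
3. Assay one or two of the mismatched proteins in both pellets.
4. Compare early samples from overnight and prolonged exponential precultures. Change your routine only if the control overnight is rich in the proteins and exponential seeding closes the gap.

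For now, record transcript induction with no detectable protein difference at 1.6 doublings, and make no claim about translation.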